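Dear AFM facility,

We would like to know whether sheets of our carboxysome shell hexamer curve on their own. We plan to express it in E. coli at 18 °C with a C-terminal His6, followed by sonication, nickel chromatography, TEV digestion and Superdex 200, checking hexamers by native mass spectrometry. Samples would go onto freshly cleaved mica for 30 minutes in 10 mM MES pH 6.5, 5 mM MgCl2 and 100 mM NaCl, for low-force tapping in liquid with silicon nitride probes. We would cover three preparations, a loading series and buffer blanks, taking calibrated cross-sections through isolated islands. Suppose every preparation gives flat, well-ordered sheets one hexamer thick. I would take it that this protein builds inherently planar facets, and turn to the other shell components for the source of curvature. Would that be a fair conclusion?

A flat image tells us the shape of a sheet where it lies, so we need to consider everything that could have given it that shape. A C-terminal tag could alter contacts between hexamers, but TEV digestion removes most of it, and native mass spectrometry should reveal incomplete cleavage. The same measurement would help reveal retained nickel. Sonication and gel filtration could break or discard assemblies formed in the cells, although the recovered hexamers should still be able to reassemble. The probe could press down a soft dome, but low-force tapping in liquid limits that risk.

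Now we come to the mica, which is atomically flat, charged and attractive to the protein, especially with magnesium available to bridge acidic groups. Each hexamer gains binding energy by touching it, while the joints between hexamers may hinge at little cost. A sheet that prefers to curve could therefore be pulled flat. Because we load purified hexamers, the lattice may also grow directly on the surface and inherit its plane from the start. Meanwhile, any tubes or curved patches forming in solution may attach poorly and escape imaging.

Do the controls separate these possibilities? Three preparations establish reproducibility, blanks exclude buffer deposits, and the loading series tests crowding, but all use the same support. Isolated islands are free of their neighbors while still being held from beneath. Calibrated sections confirm monolayer thickness without telling us the relaxed shape. We would thus expect much the same images from an inherently planar protein and from one with a modest preference for curvature.

I am quite sure the proposed conclusion risks crediting the protein with flatness imposed by mica, even though it might prove true. We should report ordered monolayers on mica and add one experiment before turning to other components: assemble the protein in solution in the same buffer, at sufficient concentration, and use cryo-electron tomography to examine assemblies suspended clear of the support and ice surfaces.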